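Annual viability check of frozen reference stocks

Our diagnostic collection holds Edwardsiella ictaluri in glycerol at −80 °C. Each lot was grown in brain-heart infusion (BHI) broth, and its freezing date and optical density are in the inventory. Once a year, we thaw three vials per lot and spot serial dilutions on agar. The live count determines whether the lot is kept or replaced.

1. Add filter-sterilized bovine liver catalase at 100 U/mL to all BHI counting agar. Without it, this species can form uncountable patches, probably because peroxide stops isolated cells, and good stocks may be discarded.
2. Make the addition at 45–50 °C, because hotter agar inactivates the enzyme.
3. Judge any selective medium against catalase agar, because plain BHI may also fail.
4. Plate each strain with and without catalase first, because the evidence comes from one strain. Omit it only if both give equal counts of separate colonies.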